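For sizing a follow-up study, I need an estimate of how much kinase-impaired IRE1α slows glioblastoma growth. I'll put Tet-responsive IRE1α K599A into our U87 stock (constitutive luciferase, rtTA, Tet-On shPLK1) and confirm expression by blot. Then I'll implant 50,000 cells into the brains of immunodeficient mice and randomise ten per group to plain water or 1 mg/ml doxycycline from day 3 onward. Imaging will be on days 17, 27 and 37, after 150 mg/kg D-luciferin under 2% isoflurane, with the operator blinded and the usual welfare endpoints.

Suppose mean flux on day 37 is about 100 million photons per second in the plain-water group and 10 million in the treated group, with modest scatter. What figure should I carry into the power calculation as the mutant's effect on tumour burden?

If I imagine the follow-up failing despite a good blot, randomisation and blinding, I have to ask what else differed between these groups. The stock already carries Tet-On shPLK1. Doxycycline will therefore switch on both IRE1α K599A and PLK1 knockdown in the same cells, while the plain-water group gets neither. Blotting for IRE1α cannot reveal that.

Could the knockdown account for a tenfold difference? PLK1 is essential for mitosis, and depleting it arrests and kills dividing tumour cells. Over 34 days, a tenfold gap needs only about 3.3 fewer doublings, which is well within its reach. Unless the hairpin cassette has gone silent, any exposure that induces the mutant should induce it too.

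Doxycycline itself can also slow growth by inhibiting mitochondrial translation. With limited brain exposure from 1 mg/ml in drinking water, though, I would expect a modest contribution, far short of tenfold.

So I can't carry any figure from this experiment as the mutant's effect. The 90% reduction describes the combined treatment, and it could easily occur with K599A doing nothing. I would rebuild the line in U87 with luciferase and rtTA but no shPLK1, then compare K599A and empty-vector cells, each with and without doxycycline. The difference between their doxycycline responses in log flux is the estimate I need. If I must size the study now, I would choose the smallest worthwhile effect, perhaps twofold, and use the plain-water group's log-scale scatter as a provisional variance.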